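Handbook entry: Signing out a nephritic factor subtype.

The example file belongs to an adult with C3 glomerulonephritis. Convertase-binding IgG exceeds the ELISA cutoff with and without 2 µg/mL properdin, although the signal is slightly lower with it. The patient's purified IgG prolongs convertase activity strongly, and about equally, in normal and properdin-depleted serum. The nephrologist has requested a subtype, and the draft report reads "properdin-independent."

ELISA signals arise when IgG binds convertase, whether or not it would stabilize that enzyme in serum.

1. Read the functional results first, because antibodies that work only without properdin can also leave both wells positive. Those stabilize weakly at best in normal serum. This IgG works equally strongly in both sera, which excludes that explanation.
2. Check the run controls as usual, because the cutoffs depend on them.
3. Accept the slight signal drop, because properdin also reduces binding of independent antibodies.
4. Sign out "properdin-independent" without further testing, because function establishes it.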